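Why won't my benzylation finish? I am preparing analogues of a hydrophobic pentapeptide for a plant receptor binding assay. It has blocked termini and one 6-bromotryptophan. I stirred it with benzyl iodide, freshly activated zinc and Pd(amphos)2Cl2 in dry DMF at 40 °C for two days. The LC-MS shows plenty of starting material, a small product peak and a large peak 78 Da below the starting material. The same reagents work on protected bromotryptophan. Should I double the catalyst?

Look at the solvent before spending more catalyst. That lighter peak is debrominated peptide, and debromination together with stalling is typical of a hydrophobic peptide that dissolves poorly in DMF. Zinc dust makes undissolved peptide easy to miss, so test the peptide alone at your reaction concentration.

If it does not clear, repeat the Negishi coupling in anhydrous 3:2 DMF/DMSO. DMSO brings the peptide into solution without stopping the reaction. Keep it as the smaller share, because neat DMSO tends to yield less.

Degas the peptide solution with argon for 30 minutes. Put 4.4 equivalents of dry, activated zinc and 10 mol% catalyst under argon, then add solvent, four to six equivalents of iodide and finally the peptide. Purge for five minutes, seal, and stir hard at 40 °C for 24–48 hours.

Integrate product, bromide and debrominated peptide separately at 220 nm, aiming for 80–90% product and under 10% debromination. The ratio is only a lightly tested starting point, so run a small 3:1 reaction alongside if you can.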